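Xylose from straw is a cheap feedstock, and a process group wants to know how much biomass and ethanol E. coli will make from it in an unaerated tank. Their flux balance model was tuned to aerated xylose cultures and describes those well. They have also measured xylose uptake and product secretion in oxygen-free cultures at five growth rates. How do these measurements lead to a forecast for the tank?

Simply switching oxygen off would probably understate biomass at high uptake. Sugar consumption determines modelled ATP production, and maintenance is the remainder:

J = modelled ATP production − explicit biosynthetic costs.

Overestimated respiration therefore inflates J. On glucose, E. coli's J approaches 70 mmol/gDW/h in fast aerobic growth, yet stays near 20 across anaerobic growth rates. Xylose needs its own fit.

Close oxygen, fix measured growth (μ) and succinate secretion, and adjust J until minimum xylose uptake matches each culture. Fit J = NGAM + GAM × μ, then replace both the non-growth-associated and growth-associated terms. Evidence across laboratories is mixed, so test against withheld ethanol rates.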